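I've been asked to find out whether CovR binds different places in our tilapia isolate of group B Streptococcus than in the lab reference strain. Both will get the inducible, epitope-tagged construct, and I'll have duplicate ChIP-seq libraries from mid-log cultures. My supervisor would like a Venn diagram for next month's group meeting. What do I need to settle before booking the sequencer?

A quick Venn diagram from one low dose could show common sites as fish-only or reference-only. Unequal phosphorylation can conceal sites on either side, although a gap might also reflect scarcer tagged protein or a worse pulldown. Labs disagree about phosphorylation's effect on binding, so I need Westerns and Phos-tag gels on our own strains before calling anything unique. I'll skip the peak tallies and compare enrichment locus by locus, with promoters and other sites separate. Anything passing in each strain at either dose goes in the overlap. I'm booking both strains at 50 and 200 ng/ml anhydrotetracycline.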